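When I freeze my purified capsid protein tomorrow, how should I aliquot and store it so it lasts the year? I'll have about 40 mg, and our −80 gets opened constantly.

Flash freeze single-use aliquots in liquid nitrogen and keep them at the back of a low shelf in the −80, where most capsid proteins last a year.

- Spin out aggregates and freeze at about 2 to 10 mg/mL in a buffer that keeps it unassembled, with fresh reductant if it has cysteines. Add 5 to 10% glycerol if your assays tolerate it or you'll exchange buffer.
- Make about forty 0.5 mg aliquots, adjusted to one experiment each, and four 5 mg reserves.
- Use screw-cap tubes in a closed insulated box, with the reserves in a quieter freezer if possible.

Thaw quickly, move to ice, spin and remeasure the concentration. Test one tube against unfrozen protein this week, so you catch any freezing damage early and have a baseline.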